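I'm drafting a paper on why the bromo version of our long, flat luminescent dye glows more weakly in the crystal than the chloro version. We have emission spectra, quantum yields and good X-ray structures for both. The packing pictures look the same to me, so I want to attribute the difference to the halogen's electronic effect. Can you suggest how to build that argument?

Most people would dismiss packing with a quick XPac or Mercury match and move on to calculations. Your argument rests on that step, and it can mislead. XPac can declare 3-D similarity from alternate molecules only, while Mercury's standard 15 may cover a single double layer whose stacking differs. Either hidden difference could affect emission.

Secure the premise first. Match the dye cores in XPac at default tolerances and check that no molecule is missing from the 3-D construct. In Mercury, permit molecular differences and overlay 30 molecules, or at least 20, at 20% and 20°. Inspect near misses, and expand the cluster if it doesn't get past a double layer. Quote the number matched with the root-mean-square deviation, and check the cells in a common setting for doubling.

If both tests match everything, state that the dyes are isostructural and pursue the electronic explanation, which this supports without proving. Otherwise, describe what is shared and which contacts change, and treat packing as a competing explanation by modelling each crystal's own environment.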